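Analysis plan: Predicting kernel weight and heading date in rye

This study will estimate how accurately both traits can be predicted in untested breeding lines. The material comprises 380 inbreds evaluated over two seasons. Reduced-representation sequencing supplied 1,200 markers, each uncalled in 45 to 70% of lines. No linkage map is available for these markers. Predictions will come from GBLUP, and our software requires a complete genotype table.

Accuracy could be understated if poor masked-call recovery led us to accept mean filling. Prediction pools information over markers, so imputation can help despite a median R² near zero, especially at this level of missingness.

We will therefore impute all lines jointly by iterative random forest regression, excluding phenotypes and retaining fractional genotypes. This table and a mean-filled baseline will enter identical, repeated cross-validation folds. For each trait, the higher predictive correlation, checked within subpopulations, will determine the choice. No gain is assumed for rye. Recovery R² will be reported but will disqualify no method.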